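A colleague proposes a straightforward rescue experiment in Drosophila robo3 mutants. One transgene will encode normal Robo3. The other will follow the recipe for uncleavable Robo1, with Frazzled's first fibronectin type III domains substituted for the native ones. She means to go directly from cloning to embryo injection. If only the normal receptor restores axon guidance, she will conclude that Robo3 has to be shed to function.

I would hold the injections. In cultured cells, that substitution doesn't alter Robo3's cleavage pattern, and it wipes out detectable binding to RPTP69d. That phosphatase boosts normal Robo3 at the surface but gives the chimera no boost, and my money is on the missing interaction as the reason. A failed rescue therefore wouldn't show that shedding matters.

Before any variant goes into flies, put it in S2 cells next to wild type, with and without RPTP69d. Blot the medium as well as the lysates, and test co-immunoprecipitation with the phosphatase. Then biotinylate the cell surface and take captured Robo3 over input Robo3. You want less ectodomain released, binding preserved, and a ratio that still climbs with RPTP69d.

For a replacement, my first shot would be to find Robo3's own cut by sizing its fragments against truncations, then change a few residues nearby and repeat those tests. Shifting the swap's boundaries would be my fallback. Drop the present chimera from the rescue, and inject only a variant that meets all three requirements.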